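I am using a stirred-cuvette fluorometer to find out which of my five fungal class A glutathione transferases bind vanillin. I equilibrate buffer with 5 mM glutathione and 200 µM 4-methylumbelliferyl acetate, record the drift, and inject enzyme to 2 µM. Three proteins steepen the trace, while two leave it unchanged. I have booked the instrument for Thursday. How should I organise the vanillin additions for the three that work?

Retest all five first in cuvettes containing no glutathione. These enzymes can split your ester slowly by themselves, and glutathione accelerates some but silences others, probably because the binding sites overlap. Your two rejects may be excellent binding reporters.

Keep the enzyme at 2 µM and record for an hour, since each turnover takes minutes. Compare runs with and without glutathione against their own enzyme-free traces, and accept a clear excess slope in either. Then titrate vanillin into the glutathione-free reaction and measure inhibition, using product standards to rule out quenching.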